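A cell biologist would reasonably assume that a drug which abolishes a signal from one growth factor will abolish it from another. But LDN-193189, which stops BMP from activating the messenger proteins SMAD1/5, only partly stops TGF-β from doing so. Possibly the inhibited receptor still hands them to a neighbour.

Bacteria offer another example. Colicin N makes them lose potassium only if they carry a particular surface sugar. Deleting the enzyme that attaches it stops the loss, whereas deleting one that supplies its precursor barely helps, possibly because some sugar still arrives. In each case, a plausible off switch only turns things down.

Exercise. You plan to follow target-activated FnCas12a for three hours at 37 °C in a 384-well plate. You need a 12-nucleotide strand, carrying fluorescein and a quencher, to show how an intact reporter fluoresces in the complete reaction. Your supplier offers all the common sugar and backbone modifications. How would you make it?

Solution. This job demands a true zero, and an intervention that merely slows a process can leave plenty for a sensitive assay to see. A strand sold as nuclease-resistant is the counterpart of the drug or the supply deletion. Each cut would free a dye, inflating the reference and making real activity look smaller.

Choosing a chemistry requires specific knowledge. LbCas12a can cut strands fully modified with phosphorothioate or 2′-O-methyl. Partial locked nucleic acid (LNA) slows or repositions its cuts, and only complete LNA prevents them. Results vary among laboratories, and FnCas12a may differ, so order full LNA as a candidate. Test it beside plain DNA at 200 nM, with and without target, for four hours. It should gain no fluorescence from target while DNA gains a great deal. Then confirm on a denaturing gel that it stays full length.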